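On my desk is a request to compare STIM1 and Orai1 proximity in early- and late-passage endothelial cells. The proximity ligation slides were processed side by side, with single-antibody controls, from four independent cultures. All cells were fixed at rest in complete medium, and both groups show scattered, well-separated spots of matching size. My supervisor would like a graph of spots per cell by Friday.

The standard analysis is to count spots, and its weakness is that it misses a response in which spots grow without becoming more frequent. That can happen when store depletion drives STIM1 and Orai1 into clusters. In such an experiment I would compare number, area and intensity in controls before settling on a readout.

These cells were never depleted, though, and their spots are sparse and equally sized in both groups. There is no enlargement for a count to overlook. I will count them as requested.

I will trace cells without reference to the spots, remove background, and use the single-antibody slides to fix a threshold for each experiment. After excluding specks of noise, I will record spots per cell, summarize each culture, and compare passages with cultures as the replicates. A look at the detection overlays will confirm that each spot was picked up once.

If we add thapsigargin later, I should check the readout on fresh controls, since labs get differing results after depletion. Friday's graph will show counts, labeled as resting proximity.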